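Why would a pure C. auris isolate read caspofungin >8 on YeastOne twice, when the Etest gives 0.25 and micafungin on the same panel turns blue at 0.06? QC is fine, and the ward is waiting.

This is most likely paradoxical growth (the Eagle effect), which is common with C. auris and caspofungin. High concentrations trigger compensatory chitin synthesis, and even inhibited cells can turn the dye pink.

Recheck the row at 24 hours. Take the first purple or blue well, ignoring pink above it. If all are pink, inspect the well bottoms with a magnifying mirror for the lowest concentration with about 50% less growth than the control. This reading is subjective and off-label, so needs local validation. Check anidulafungin by colour too, since both it and micafungin at 0.25 mg/L or less make an FKS1 mutation unlikely. That is only a screening value, but mutants can fall below CDC's tentative breakpoint of 4.

Tell the ward now that micafungin, at 0.06 mg/L, remains appropriate first-line treatment. Withhold the panel's caspofungin result as unreliable, and don't delay for a third run.

Refer the isolate for reference MICs and FKS1 sequencing, urgently if anidulafungin exceeds 0.25, there was previous echinocandin exposure or cultures stay positive, because resistance can emerge during treatment.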